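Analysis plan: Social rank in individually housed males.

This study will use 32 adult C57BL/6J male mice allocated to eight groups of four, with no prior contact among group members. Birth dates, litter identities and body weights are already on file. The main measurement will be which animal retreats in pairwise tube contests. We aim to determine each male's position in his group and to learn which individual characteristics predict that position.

Rationale. We do not expect tube contact alone to settle ranks within a week, probably because it offers strangers little territorial interaction. Analyzing such wins could mean predicting noise. Home-cage encounters will therefore precede ranking.

Preparation. Group members will come from different litters and be matched within two weeks of age and about two grams. Single housing will begin five to seven days before encounters and continue throughout.

Establishing relationships. Each pair will meet once in each member's cage for 30 to 60 minutes under dim red light, with an observer ready to prevent injury. Each group requires twelve encounters over about six days.

Predictors. We will total time spent fleeing, avoiding, curling up and fending upright. The primary predictor is A/(A+B), where A and B are the focal male's and opponent's defensive durations. We expect higher values to accompany lower rank. Raw durations should be less informative, and we expect little from attacks or weight.

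Ranking. Tournaments will run for at least seven days. Each will contain two round robins, with the animals' order reversed in the second.

Verification. We will follow Elo ratings, which respond most to unexpected outcomes, for continued crossing. Stability between successive round robins will range from zero, with every rank changed, to one, with none changed. Pairwise consistency will count consecutive repeated outcomes, reset to zero on reversal and capped at four. Both measures will be compared with coin-flip simulations of our schedule. Ranks must remain unchanged for at least four round robins before use. A steady top position will not be taken to imply a steady bottom one.

Limits. The supporting evidence comes from one laboratory, and findings from others are mixed. We will estimate our own reversal rates. Because practice or longer testing might also stabilize ranks, we will attribute stability to the encounters only if we add time-matched tube-only groups and find them less stable.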